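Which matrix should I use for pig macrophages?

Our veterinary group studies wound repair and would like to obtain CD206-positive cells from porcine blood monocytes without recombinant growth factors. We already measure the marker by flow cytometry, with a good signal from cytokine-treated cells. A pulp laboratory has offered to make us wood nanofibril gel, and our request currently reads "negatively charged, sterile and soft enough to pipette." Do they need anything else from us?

"Negatively charged" leaves the decisive choice open, because they could supply carboxylate, sulfate or phosphate. For human monocytes, expect phosphate to make most cells positive, carboxylate under half and sulfate about a quarter, even at similar stiffness and substitution.

Request phosphorylated fibrils at 0.5%, bearing approximately 0.84 mmol/g phosphate. To avoid watering them down, add 0.1 mL of 10× PBS to 1.9 mL of gel, followed by 0.1 mL of concentrated cells. The human evidence is modest and pigs may differ, so check day-six staining against untreated and cytokine-treated cells from each animal.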